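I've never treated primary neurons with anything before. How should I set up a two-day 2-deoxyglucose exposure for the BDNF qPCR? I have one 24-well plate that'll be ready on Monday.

I'd run a small dose series, adding 2-deoxyglucose (2DG) to the medium the neurons are already in, because a full medium change can kill them. This assumes cortical or hippocampal cultures about 7 to 14 days old in standard Neurobasal, which contains 25 mM glucose. Check yours, since 2DG competes with glucose and hits much harder in low-glucose medium. If it has only a few mM, scaling 2DG down in proportion may not protect the cells, so consider raising glucose to at least 10 mM in all wells, controls included.

1. Make a 1 M stock (164 mg/mL) in water, filter-sterilise it and freeze aliquots.

2. Assign four wells each to vehicle, 2, 5 and 10 mM 2DG, 10 mM mannitol as an osmotic control, and a positive control. Spread each group across edge and inner wells, and fill the incubator's water pan.

3. On Monday, do any feeding first. For each 500 µL well, withdraw 100 µL, mix in 1, 2.5 or 5 µL of stock, make the addition up to 5 µL with water, and return it gently down the wall. Handle controls identically and work quickly.

4. Photograph the wells daily. Beaded neurites or detaching cells mean that dose is toxic, so its BDNF result won't be interpretable.

5. On Wednesday, give the positive controls 25 mM KCl for the last three to four hours, which should raise BDNF clearly.

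6. At 48 hours, aspirate and immediately add about 350 µL of RNA lysis buffer per well. Freeze at −80 °C or extract with a low-input column kit and DNase. Pool pairs of wells if you plated fewer than about 100,000 cells per well.

7. Reverse transcribe equal amounts of RNA, around 100 to 200 ng, with a no-RT control. Use validated coding-exon primers for total BDNF and two reference genes, such as Hprt and Tbp, checking that they stay stable. Avoid Gapdh, since you're perturbing glycolysis.

If every dose looks toxic on Tuesday, harvest then and use less 2DG next time, without lowering the glucose. This plate counts as one biological replicate, so repeat the best tolerated dose in at least three independent preparations.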